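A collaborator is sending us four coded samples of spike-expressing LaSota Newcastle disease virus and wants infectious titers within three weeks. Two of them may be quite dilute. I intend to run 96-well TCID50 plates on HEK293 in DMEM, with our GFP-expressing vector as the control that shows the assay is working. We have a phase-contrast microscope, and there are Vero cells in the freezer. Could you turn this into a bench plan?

Thaw the Vero cells and run these samples on adherent Vero in serum-free VP-SFM. Spike-expressing LaSota gives lower titers on HEK293 in DMEM, where it mostly causes isolated cell rounding. On Vero it forms aggregates and disrupts the monolayer. Your control would not warn you, because the GFP vector causes strong damage and gives similar titers in both setups by day 7. An assay has to be judged with the actual vaccine construct.

1. Get the Vero cells growing in VP-SFM. Use both the cells and the medium, since their contributions to the higher titer have not been separated.
2. Seed 15,000 cells per well in 100 µL VP-SFM with 4 mM GlutaMAX.
3. The next day, serially dilute each sample in that medium with 1 µg/mL trypsin. Use 1:10 steps, or 1:5 for the samples you expect to be weak.
4. Replace the medium with 100 µL of diluted virus per well, using, for example, eight wells per dilution. Give uninfected control wells the same medium and trypsin.
5. Incubate at 37 °C in 5% CO2.
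6. On days 4 and 7, score rounding, aggregates and monolayer disruption against the controls. Vero plates are readable by day 4, when HEK293 plates cannot yet be scored.
7. Apply Spearman–Kärber: log10 TCID50/mL = x − d/2 + dS + 1. Here x is the log10 reciprocal of the last dilution with every well positive, d is the log10 dilution step, and S is the sum of the positive fractions from that dilution onward. The final 1 converts 100 µL to 1 mL.

Expect a coefficient of variation of about 35%, so small differences among the samples will mean little. Send your collaborator the four day 7 titers, labeled as measured on Vero in VP-SFM.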